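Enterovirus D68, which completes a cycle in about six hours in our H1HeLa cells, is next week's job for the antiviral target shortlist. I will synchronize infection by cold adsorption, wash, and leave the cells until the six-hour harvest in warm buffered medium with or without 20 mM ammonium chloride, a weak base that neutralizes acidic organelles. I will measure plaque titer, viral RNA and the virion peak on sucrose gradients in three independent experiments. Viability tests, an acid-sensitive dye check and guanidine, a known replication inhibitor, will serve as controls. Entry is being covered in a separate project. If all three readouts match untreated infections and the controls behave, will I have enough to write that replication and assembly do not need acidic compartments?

Cold adsorption leaves virus at the cell surface, so ammonium chloride will be present during uncoating as well as replication and assembly. That would make a fall in yield ambiguous, but it cannot readily explain an unchanged yield, since a block at entry would lower all three readouts. Entry therefore does not undermine the result being proposed.

Leftover inoculum could also make treated and untreated samples look alike. However, guanidine prevents new RNA synthesis and reveals that background, so a large rise above it establishes new production. Plaque titer and the virion peak then show that the RNA reaches infectious particles. Toxicity would tend to reduce output and is covered by the viability tests.

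The harder question is whether the compartments are still neutral when assembly happens. Ammonia crosses membranes and takes up protons within minutes, but the proton pumps keep working. Ammonium accumulates, water follows, organelles swell, and some acidity can return despite continued exposure. Meanwhile, infection builds new membrane compartments, and most particles form in roughly the second half of the cycle. Treatment from time zero thus gives cells about three hours to compensate before the step of interest. An early dye check would miss this, and even a late loss of overall staining could conceal mild acidity in a small population of vesicles. Continuous exposure could leave all three readouts normal where abrupt neutralization during assembly would not, and replication of the experiment would simply repeat that outcome.

Matching results would therefore support only the statement that continuous 20 mM ammonium chloride does not reduce six-hour yield. The risk of a false negative is credible, though far from certain, and matters because it could remove a useful target. Before making the broader claim, add parallel infections that first receive the base at about three hours, and read the dye in infected cells from both schedules between three and six hours. If yield remains normal with neutralization sustained, the conclusion is reasonably secure for these cells.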